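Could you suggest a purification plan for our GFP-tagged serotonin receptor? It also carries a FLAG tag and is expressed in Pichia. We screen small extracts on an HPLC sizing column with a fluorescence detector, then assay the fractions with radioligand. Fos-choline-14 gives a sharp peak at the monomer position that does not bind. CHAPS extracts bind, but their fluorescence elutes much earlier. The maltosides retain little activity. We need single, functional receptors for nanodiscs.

The telling detail is that your two detergents fail in opposite ways. Fos-choline-14 separates receptors, while CHAPS preserves binding, probably within incompletely dissolved lipid-protein complexes. Combine them, **keeping CHAPS at 0.1% and Fos-choline-14 at least equal to it by weight**.

A buffer made mostly of CHAPS sounds safer, but expect it to bring your early peak back. CHAPS can work well below its critical micelle concentration of about 0.5% because Fos-choline-14 provides the micelles.

1. Prepare all purification buffers with 50 mM HEPES at pH 7.4, 500 mM NaCl, 1 µM of a suitable ligand, and cholesteryl hemisuccinate at one tenth of the detergent weight.
2. Extract membranes at 2 mg/mL protein in 0.25% Fos-choline-14, 0.1% CHAPS (both w/v) and 1 mM PMSF for five minutes at room temperature. Spin at 100,000 × g for 45 minutes.
3. Run the anti-FLAG and sizing columns in 0.1% of each detergent. Use this in the HPLC mobile phase too, and never taper the Fos-choline-14 further.
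4. Collect the monomer peak and check particle size by negative-stain electron microscopy, since oligomers can also give tidy traces.
5. Dilute samples into 0.1% CHAPS with 0.01% cholesteryl hemisuccinate for saturation binding. Precipitate with gamma globulin and PEG, then filter. The apparent active fraction is Bmax (pmol/mg) × mass (kDa, including GFP) / 1,000,000, and may be only a tenth.
6. Compare affinities with those in mammalian membranes, and test G protein activation once the receptor is in nanodiscs.

These amounts come from one receptor, melatonin MT1, and it is unclear whether the ratio or the absolute CHAPS level matters more. If yours needs adjustment, fix Fos-choline-14 and titrate CHAPS, taking the lowest concentration that preserves binding in the monomer peak.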